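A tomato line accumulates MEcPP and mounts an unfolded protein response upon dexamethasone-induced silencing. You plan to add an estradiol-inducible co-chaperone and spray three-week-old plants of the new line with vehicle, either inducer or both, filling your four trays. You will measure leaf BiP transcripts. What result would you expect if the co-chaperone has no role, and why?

Model answer. The comparison changes a protein and a chemical exposure simultaneously. Whenever a control omits a whole treatment, incidental effects get counted as specific ones. Beetle larvae missing a digestive enzyme, for instance, benefit even from boiled enzyme, probably as food, so a vehicle control exaggerates the value of catalysis.

Here the incidental ingredient is estradiol, so an idle co-chaperone does not guarantee unchanged BiP. I would suspect a fall, falsely suggesting protection. In Arabidopsis, estradiol can weaken MEcPP-triggered marker induction without an estradiol-inducible construct, while silencing and MEcPP hold steady.

Tomato needs its own test. In the first experiment, I would reassign the two unstressed trays to the parent, given dexamethasone with and without estradiol. An inactive co-chaperone should leave both lines responding alike to estradiol.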